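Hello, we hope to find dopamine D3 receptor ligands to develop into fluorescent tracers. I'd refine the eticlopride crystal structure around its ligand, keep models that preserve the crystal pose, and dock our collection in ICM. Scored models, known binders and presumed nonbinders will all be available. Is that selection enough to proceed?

Test it first. In similarly refined β2-adrenergic and A2A receptors, ICM screens worse with some pose-preserving models than with the crystal, and better with some others. If D3 follows suit, you risk discarding your best.

Cluster high-scoring models by ligand contacts. Screen a few pose-preserving models, equally many rejected cluster leaders, and the crystal. Pick group winners on half your binders and nonbinders, then compare on the rest, bootstrapping for noise. Use the crystal if it wins. Otherwise, keep your selection unless a reject wins beyond noise. In that case, try cluster leaders first.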